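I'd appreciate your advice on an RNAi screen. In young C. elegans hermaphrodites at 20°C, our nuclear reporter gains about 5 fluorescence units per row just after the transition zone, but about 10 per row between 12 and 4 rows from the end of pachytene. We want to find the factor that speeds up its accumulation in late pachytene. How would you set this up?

Most people would equate a row with an hour, conclude that accumulation doubles, and start ordering clones. However, nuclei spend about twice as long in each late row, which could explain your whole effect.

Convert the slopes first, using units per hour = units per row × local rows per hour. Movement is about 1.2 rows per hour on leaving the transition zone, 0.79 from 20 to 12 rows before pachytene ends, and 0.57 thereafter. Your early slope becomes 5 × 1.2 = 6 units per hour, and your late slope becomes 10 × 0.57 = 5.7. Steady accumulation would fit these numbers.

Next, measure movement in your background, because the reference speeds are thinly sampled and extrapolated for the last few rows. Photoconvert a three-row stripe of Dendra2-tagged H2B with 405 nm light, recover the animals, and locate its center about ten hours later. Divide rows moved by hours elapsed, using five or more gonads per region and biological replicates.

Proceed with the screen only if an increase per hour remains. Remeasure movement for any hit that affects ovulation or meiotic progression.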